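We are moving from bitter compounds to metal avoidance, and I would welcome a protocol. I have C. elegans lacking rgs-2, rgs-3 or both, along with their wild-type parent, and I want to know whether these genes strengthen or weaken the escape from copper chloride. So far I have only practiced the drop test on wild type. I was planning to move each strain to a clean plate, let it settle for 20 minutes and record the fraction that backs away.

Build the experiment around a series of waits lasting at least an hour. With quinine, these mutants first look defective and later look hypersensitive. The change takes about 30 minutes off food in the singles and 45 to 60 in the double. If copper behaves similarly, a uniform 20-minute wait could suggest weakened avoidance in a strain that later exceeds wild type. The quinine evidence is narrow and does not establish what copper will do, so measure the schedule yourself.

1. Use wild type to choose a dilute copper dose that few animals avoid and a strong one that most avoid. The first leaves room to see hypersensitivity, and the second shows response failure.
2. Set up separate groups of every genotype for 10, 30, 45 and 60 minutes on unseeded plates. Include wild type at all four times, because hunger can shift the baseline too. Stagger the transfers so each group is scored promptly.
3. Test buffer and both doses at each time. Put the drop in the path of an animal moving forward, and record whether it reverses within four seconds of touching it.
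4. Collect at least 40 animals per condition over three days. Expect uncertainty of about 20 percentage points in a difference, and add animals if smaller effects matter.
5. Subtract the wild-type fraction responding from each mutant fraction at the same dose and time. Graph this against time and test for a genotype-by-time interaction. Add later points if a curve is still going up at an hour.
6. Select your everyday assay times from these graphs and verify them with a new batch.

Do not call any strain insensitive until you have checked whether waiting longer restores its response. Likewise, see whether the double simply trails the singles before concluding that the mutations cancel. State the copper concentration and minutes off food with every conclusion.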